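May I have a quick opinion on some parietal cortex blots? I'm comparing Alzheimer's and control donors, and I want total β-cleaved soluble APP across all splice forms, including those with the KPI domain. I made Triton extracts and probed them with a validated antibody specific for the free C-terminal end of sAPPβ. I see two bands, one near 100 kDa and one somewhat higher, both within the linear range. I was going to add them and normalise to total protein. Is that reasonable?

Two bands arise because β-secretase cuts both APP695 and the larger KPI-containing isoforms, exposing the same end on each. Summing would be risky with anti-KPI, which can detect an unidentified band around 100 kDa as well as full-length APP. Your antibody requires the cleaved end, so neither contributes, even in Triton. Both of your bands therefore belong in the total you want. Subtract background from each, add them, divide by the lane's total protein, and compare the donor groups as planned, reporting the values as total sAPPβ.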